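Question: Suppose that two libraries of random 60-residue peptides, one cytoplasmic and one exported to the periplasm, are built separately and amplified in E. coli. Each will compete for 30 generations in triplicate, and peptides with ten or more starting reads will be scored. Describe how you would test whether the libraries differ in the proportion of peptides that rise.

Model answer: Each sample is multiplied before its members are counted. Multiplication with occasional errors generates groups of relatives, so the number of distinguishable items can greatly exceed the number of independent origins.

Here, a successful clone in either library could contribute scores of rising variants. Triplicates and read filters would retain them, since they really are in the stock. That library's rate would be inflated, and one clone's luck could be mistaken for an effect of compartment. A large losing family would depress the rate instead.

The test must therefore compare families. Within each library, compute Hamming distances over inserts and flanks, where unrelated inserts should differ at about 56 positions. Use single-linkage clustering at a cutoff where membership has reached a plateau. Select the member with the lowest fitness standard error from each family, and compare the proportions of significantly rising representatives, with family totals as the denominators.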